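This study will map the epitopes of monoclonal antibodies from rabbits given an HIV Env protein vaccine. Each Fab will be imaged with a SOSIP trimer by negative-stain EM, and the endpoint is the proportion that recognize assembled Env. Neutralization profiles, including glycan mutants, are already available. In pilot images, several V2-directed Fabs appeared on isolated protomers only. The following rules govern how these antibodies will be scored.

We will not score these Fabs as nonbinding or trimer-disrupting from closed trimers alone. They may require occluded-open Env, which exposes additional V2 surface while remaining assembled.

Improved neutralization without N156 will trigger retesting, supported by tier 1 preference and strand C dependence. We will also dock Fab-protomer reconstructions into closed and occluded-open models, looking for clashes unique to the former.

Retesting will use an N156Q trimer that retains N160 and its other stabilization, since relaxing the apex can reveal intact complexes. Because some N156 mutants show poor PGT145 binding and more non-native particles, a binding assay will precede PGT145 purification. The fallback will be 2G12, if it binds. Size exclusion and EM confirmation of intact trimers will precede Fab addition.

A positive score will require a bound trimer matching the protomer map in epitope and angle. Controls will be the parent with Fab and the mutant alone. We will not infer induced opening from complexes. As support is limited to a few macaque antibodies, negatives will be retried in another validated Env background and otherwise reported as unresolved.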